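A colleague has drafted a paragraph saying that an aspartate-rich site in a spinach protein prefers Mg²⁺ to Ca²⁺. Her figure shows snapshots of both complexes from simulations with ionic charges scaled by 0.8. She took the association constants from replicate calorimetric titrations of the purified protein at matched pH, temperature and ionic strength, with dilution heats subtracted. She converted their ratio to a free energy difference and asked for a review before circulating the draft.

Her calculation is appropriate. An apparent magnesium preference deserves suspicion when the affinities are computed with both ions scaled by 0.8, since that choice can make calcium bind carboxylates too weakly. Here the constants came from calorimetry, and the simulations supplied only pictures, so no scaling factor enters the result. She should keep ΔG°(Mg) − ΔG°(Ca) = −RT ln(KMg/KCa) and propagate the uncertainty from her replicates. A negative difference clearly larger than that uncertainty supports the stated preference, and the paragraph can circulate with that value included.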